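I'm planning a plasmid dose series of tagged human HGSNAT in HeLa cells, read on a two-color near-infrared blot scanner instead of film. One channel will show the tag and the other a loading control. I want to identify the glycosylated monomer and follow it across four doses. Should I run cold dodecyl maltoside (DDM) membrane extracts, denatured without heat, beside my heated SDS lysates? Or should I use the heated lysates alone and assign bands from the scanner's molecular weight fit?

A band's position is set in the tube and the gel, before the scanner sees it. For this multipass protein, direct SDS extraction and heating at 65°C put most of the signal about a quarter above the monomer, probably as an aggregate. The glycosylated monomer itself travels at 62 kDa, against a prediction near 70. The software would size both accurately, and I could still mistake the upper one for the glycoform at every dose. I need the paired preparations.

I'll split each harvest. One half goes straight into 2% SDS and is heated at 65°C in reducing sample buffer.

On day one, the other half gets six freeze-thaws in PBS with 1% protease inhibitor cocktail. I'll bring down the membranes at 100,000 g for 30 minutes at 4°C, homogenize them in TBS with 1% DDM and inhibitors, and leave them rotating overnight at 4°C.

On day two, I'll spin again and save the pellet as well as the supernatant. Both will sit overnight at room temperature in reducing sample buffer containing 2% SDS.

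On day three, I'll load equal cell equivalents of the three samples for each dose. The pellet will tell me whether DDM just failed to extract the upper species.

It's tempting to save time by only skipping the heat block. But it's the complete procedure that gives more monomer, and it changes detergent, membrane isolation, timing and clearing too, so I'll keep it intact.

If the upper band rises as the lower falls in the harsh lanes, I'll suspect aggregation, even with a trace in the gentle lanes. If it holds steady, I'll see whether glycosidase merges the two bands, with an identically incubated no-enzyme tube alongside.

I'm booking the ultracentrifuge and will follow the 62 kDa band in the DDM lanes.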